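A factor that acts only in company will seem inert when tested alone. Some fungal proteins, for example, suppress the cell death that a plant immune receptor sets off on detecting a fungal trigger. Paired with just the receptor, such a protein does nothing visible. Its activity appears only when the trigger is supplied too.

Similarly, a mutant of the force-sensing channel PIEZO1 can fail to open when given the drug Yoda1 at rest, yet show strongly prolonged currents with that drug during stretch. Force possibly exposes another binding site. The mechanisms differ, but each negative result holds only for the conditions that produced it.

**Worked case**

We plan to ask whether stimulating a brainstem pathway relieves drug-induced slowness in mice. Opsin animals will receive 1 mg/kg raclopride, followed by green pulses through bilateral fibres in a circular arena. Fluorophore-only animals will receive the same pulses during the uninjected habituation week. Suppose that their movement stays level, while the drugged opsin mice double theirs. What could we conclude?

The control tests the stimulus without a condition that accompanies it in the real experiment, so any effect requiring both is missed. Light delivery corresponds to the fungal protein or Yoda1, and raclopride to the trigger or stretch. Here, however, the hidden effect is a nuisance to be subtracted.

Its direction has to be learned by observation: under raclopride, light can increase movement in mice with no opsin, possibly by rousing them. The apparent rescue could therefore be partly or wholly unrelated to the pathway. We could report only that locomotion rose, and that a nonspecific response cannot be excluded.

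A light control that is negative without the drug does not carry over to drugged mice. Test both groups under vehicle and raclopride, with matched power and off, on, off timing. Use absolute changes in distance per minute, because a tiny baseline is easily doubled. Claim rescue only if the confidence interval for the opsin group's rise minus the controls' rise, both under raclopride, lies above zero.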